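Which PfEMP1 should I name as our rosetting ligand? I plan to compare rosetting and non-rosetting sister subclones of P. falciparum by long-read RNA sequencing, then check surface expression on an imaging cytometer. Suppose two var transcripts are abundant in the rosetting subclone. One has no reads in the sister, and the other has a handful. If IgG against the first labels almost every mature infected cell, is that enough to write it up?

**Best answer:** No, because both are enriched and neither instrument measures adhesion. A variant detected only in rosetting parasites can stain nearly all mature infected cells while the real adhesin is one also transcribed weakly in the non-rosetting partner. This is known from just one culture-adapted line, and in others the exclusive variant does bind, so test your own pair.

Make both NTS-DBLα domains and raise IgG against each. Incubate each protein with uninfected erythrocytes at 100 µg/ml for one hour on ice. Detect it with its own IgG by flow cytometry, including known binding and non-binding domains as controls.

Then compare the antibodies side by side for rosette disruption, at 0.1–100 µg/ml for one hour at 37°C, alongside irrelevant and non-immune IgG. Blocking antibodies abolish rosettes at 10–100 µg/ml. Antibodies to a true binding domain can fail to block, though, so keep any variant that binds.

Set a candidate aside if it fails both assays while the other passes. Name the ligand from those results, most firmly if binding and disruption agree.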